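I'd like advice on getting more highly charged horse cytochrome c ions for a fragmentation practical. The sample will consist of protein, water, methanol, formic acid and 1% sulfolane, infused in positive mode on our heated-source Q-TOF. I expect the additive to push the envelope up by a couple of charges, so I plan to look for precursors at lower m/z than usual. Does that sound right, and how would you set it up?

Yes, that is the right expectation. The additive that can upset this reasoning is DMSO. In heated electrospray of small, acid-unfolded proteins, it lowers average charge above about 3%, by one to three charges near 15%. Labs get differing results with it, so anyone using it should compare their protein with and without. Your mixture contains only sulfolane as its additive, and sulfolane does supercharge acidified cytochrome c, adding about two charges at 1%. You can set up in the ordinary way.

1. Take your usual spectrum of the protein in acidified aqueous methanol and note the strongest charge state. Add two to estimate where the new maximum will be.

2. Convert that state and its neighbours using m/z = M/z + 1.007. Use an average mass of about 12,360 Da, which includes the haem because it is covalently attached and stays on in acid. If your usual maximum were 15+, near m/z 825, you would look for 17+, near m/z 728.

3. Make up the sample with 1% sulfolane, keeping your normal protein and acid concentrations, and start from your normal source settings.

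4. Set the survey scan to include the whole envelope, extending the low m/z end enough to take in the new, more highly charged ions.

5. Once the spray is steady, choose a highly charged peak that is still intense enough to give good fragments. The very highest visible state may be too weak for a short class session.

6. Centre the isolation window on that peak, and raise the collision energy gradually until you have a useful spread of fragments. Save those settings for the students.

7. Flush the line afterwards so that the next user does not inherit the additive.

Go ahead with 1% sulfolane, and aim about two charges higher, at lower m/z, as you planned.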